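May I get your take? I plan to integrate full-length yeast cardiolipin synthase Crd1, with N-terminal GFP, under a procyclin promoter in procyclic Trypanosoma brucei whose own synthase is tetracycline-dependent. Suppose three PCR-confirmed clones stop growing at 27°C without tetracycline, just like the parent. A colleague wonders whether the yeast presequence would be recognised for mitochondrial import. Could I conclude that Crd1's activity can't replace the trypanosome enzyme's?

Growth without tetracycline requires enough active synthase in the inner mitochondrial membrane. An absent, mislocalised or functionally unsuitable enzyme would each give the same arrest as the parent, and PCR establishes only that the gene is present.

The species difference in targeting is a modest concern, since trypanosomes generally recognise positively charged, amphipathic presequences, including yeast ones. The position of GFP matters much more. A presequence normally works at the extreme N-terminus, where it leads the protein through the import machinery. Placing about 27 kDa of folded GFP ahead of it is likely to block import, leaving Crd1 in the cytosol, in other membranes or degraded. All three clones would share that defect, and green fluorescence alone would not exclude it.

The conclusion therefore would not follow, because this construct would probably fail even if Crd1 could substitute. The test should use untagged or C-terminally tagged Crd1, ideally also with a trypanosome presequence replacing its own. Expression and mitochondrial membrane localisation should be confirmed, the tagged enzyme's activity checked in yeast lacking CRD1, and cardiolipin measured after tetracycline withdrawal. Only failure of an active, correctly located enzyme would argue against replacement.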